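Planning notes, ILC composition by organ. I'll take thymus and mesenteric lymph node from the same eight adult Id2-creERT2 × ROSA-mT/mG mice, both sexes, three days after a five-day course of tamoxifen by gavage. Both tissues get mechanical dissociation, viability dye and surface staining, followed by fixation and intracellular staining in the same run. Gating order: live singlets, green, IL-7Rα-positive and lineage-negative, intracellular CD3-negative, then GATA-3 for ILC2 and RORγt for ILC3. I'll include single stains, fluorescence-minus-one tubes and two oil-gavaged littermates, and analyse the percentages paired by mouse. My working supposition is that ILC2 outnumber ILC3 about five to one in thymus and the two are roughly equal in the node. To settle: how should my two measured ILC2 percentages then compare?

Your supposed ratios correspond to five-sixths and one-half of the combined ILC2 and ILC3, so the question is whether the measurement could erase a fivefold difference in odds.

Tamoxifen may label one subset more efficiently. Both express Id2 strongly, however, and five doses should narrow any difference as labelling accumulates. Even a twofold bias towards ILC2 would give about 91% in thymus and 67% in node, while the opposite bias would give 71% and 33%. Erasing the contrast requires a bias that itself differs fivefold between organs, which is unlikely. Three days also allows little replacement of these long-lived cells.

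The denominator deserves a look too. A thymus holds very roughly tens of millions of thymocytes against thousands of ILC, so slight leakage could matter. Your green, lineage and intracellular CD3 gates together should remove most T-lineage cells, but ILC1-like cells and other unclassified events may remain. These dilute both subsets without changing their ratio. If ILC2 and ILC3 filled 90% of the nodal gate, they would have to fill only about 54% of the thymic gate for the percentages to tie. You can see that directly on the GATA-3 versus RORγt plot, and avoid it by using their sum as the denominator.

Expect the thymic percentage to be higher, at roughly 83% against 50% of ILC2 plus ILC3, a paired gap of about 33 points or 1.7-fold. Percentages of the whole parent gate will be lower, so report the unclassified fraction alongside them.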